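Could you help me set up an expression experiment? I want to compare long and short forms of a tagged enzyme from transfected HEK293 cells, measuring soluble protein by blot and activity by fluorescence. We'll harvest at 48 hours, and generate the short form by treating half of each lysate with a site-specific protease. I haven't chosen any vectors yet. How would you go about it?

Comparing related proteins from one expression setup always makes me ask whether it could favour one of them. Shared conditions can be selective, as when a culture medium hides one antioxidant's protection of cells while letting another's show. Vectors can do this too, limiting one coding sequence much more than a related one, which is why separately encoded proteins should be compared again with a different 5′ untranslated region.

That requires two coding sequences, though, and you have only one. Both forms come from the same transcript in the same cells, and become different only after lysis. Whatever the vector does to production, it does equally to both halves of your sample.

Use your usual CMV vector. Split each lysate evenly, incubate the halves with and without protease, and compare them side by side.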